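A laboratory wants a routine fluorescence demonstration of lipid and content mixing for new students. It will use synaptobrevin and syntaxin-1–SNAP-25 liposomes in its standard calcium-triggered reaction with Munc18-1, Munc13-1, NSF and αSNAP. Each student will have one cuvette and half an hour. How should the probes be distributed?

Selecting one labelling scheme fixes a choice whose consequences replicates cannot display. Chemists face this when a calculation passes its own diagnostics, yet another method classifies the same molecular ring differently.

For such a choice to mislead, the alternatives must give different answers. They can when synaptotagmin-1 C2AB stimulates the SNAREs, where strong lipid and content signals may become weak on exchanging the probes. This reaction, however, uses Munc18-1, Munc13-1, NSF and αSNAP, which together give nearly the same signals either way. One orientation will serve the demonstration.

Give the synaptobrevin liposomes 1.5 mol% each of Marina Blue-PE and NBD-PE, and load them with 4 µM Cy5-streptavidin. Load their partners with 4 µM biotin-phycoerythrin. Mix at 0.25 mM lipid each, include the customary 5 µM external unlabelled streptavidin to block signal from leakage, and record both channels.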